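Whatever a reagent cannot reach will look absent. To stain cells inside nematode larvae, for example, one must partly digest the cuticle. Strains need very different times, for unknown reasons, so a fixed protocol leaves some falsely negative. Access achieved in one sample cannot be assumed in another.

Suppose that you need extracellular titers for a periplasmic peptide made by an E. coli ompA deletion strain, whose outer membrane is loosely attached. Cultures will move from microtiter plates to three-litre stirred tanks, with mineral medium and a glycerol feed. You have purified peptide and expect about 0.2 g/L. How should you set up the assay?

Here too, the target may lie behind a layer that varies between samples, defeating a fixed extraction. Shed vesicles could act as the cuticle and make good runs look poor. That is unproven for ompA, but after strong Lpp knockdown in reactors, acid treatment and reversed-phase HPLC can miss nearly all peptide, probably through such enclosure. Spikes and plate samples give no warning. Unlike larvae, vesicles needn't be kept partly intact, so dissolve them outright.

1. Pellet the cells and keep the supernatant, without acidifying or filtering it.
2. Heat it in SDS sample buffer.
3. Run dilutions on a Tricine gel with peptide standards and a preinduction sample.
4. Stain with Coomassie and quantify the intact band within the linear range.
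5. Switch to HPLC only if it agrees on early, middle and late reactor samples.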